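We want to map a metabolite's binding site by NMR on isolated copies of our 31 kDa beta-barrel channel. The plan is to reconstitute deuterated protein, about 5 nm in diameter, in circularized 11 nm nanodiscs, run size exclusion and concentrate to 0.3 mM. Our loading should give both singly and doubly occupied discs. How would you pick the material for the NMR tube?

Be careful wherever a place in a separation has to serve as an identity. Several species can fit one size window, and we tend to see the one that we came for. On blots of tubulin modified by the enzyme TTLL11, an unknown modified protein sits between the tubulin bands and gets counted with them, flattering defective mutants.

Your tempting window is the late peak, where a lightly loaded disc seems to belong. Choose it unexamined, and you may map binding on channels that are pressed against a neighbour.

With this channel and scaffold, doubly occupied discs can actually come off last, level with singly occupied discs from a 9 nm scaffold. Most likely, the second barrel supplants lipid within the fixed belt and makes the particle more compact.

So make the earlier disc peak your candidate. Do an unlabelled pilot, keep both peaks separate, and count barrels in cryo-EM class averages. Then check the deuterated batch by calibrated densitometry, and concentrate the fractions with one channel for every two scaffold molecules.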